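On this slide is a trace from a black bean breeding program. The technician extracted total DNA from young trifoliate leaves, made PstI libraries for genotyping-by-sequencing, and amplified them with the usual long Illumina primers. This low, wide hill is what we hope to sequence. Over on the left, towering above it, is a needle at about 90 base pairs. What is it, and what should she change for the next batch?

I expect you said primer dimer, because it is too short to hold two adapters and an insert. But who says it needs ligated adapters? A long primer can grip plant DNA with only part of its length. In common bean, your first suspect should be mitochondrial DNA, which supports this product where nuclear and chloroplast DNA do not. Partial annealing is our best explanation, though no product sequence confirms it. She can check the source by processing those three DNAs beside total DNA, lambda and water. Only the mitochondrial and total samples should give the needle.

Now, cutting it out of a gel comes too late, because it has already competed with her library throughout PCR. She needs two earlier changes. First, she suspends ground leaf in buffer with 0.5% Triton X-100, which opens organelles, spins ten minutes at 200 g, and extracts only the nuclear pellet. Second, she alternates twenty seconds at 95°C with twenty at 72°C, about twenty-four times. Weak matches let go at that temperature. She inspects the trace, and only then selects 200 to 500 base pairs.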